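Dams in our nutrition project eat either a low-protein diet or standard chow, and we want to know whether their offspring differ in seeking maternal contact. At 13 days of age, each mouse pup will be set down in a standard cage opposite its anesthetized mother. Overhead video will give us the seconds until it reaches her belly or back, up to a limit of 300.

Test each pup on 30 cc of its own litter's soiled bedding mixed with 100 cc of clean corncob. The reason follows from what the clock measures.

Arrival time is time spent immobile plus time spent moving before contact, and the recorded value is the smaller of that sum and 300 seconds. On wholly clean bedding, most pups may freeze even with the mother's scent available. As immobility nears 300 seconds, the recorded value reaches the limit however directly the pup would have traveled. Diet groups can then look identical, or differ only through fear.

To measure approach, we must shrink the immobile term. Its likely cause is unfamiliarity, so we supply home odor. A concentrated patch would add a second destination, so we spread the mixture evenly. Previous pups leave odors, so we clean, dry and refill the cage each time. We score remaining immobility separately, censor nonarrivals and account for litter.

This reasoning does not establish the best ratio, and evidence is sparse. Confirm that most control pups from several litters arrive before fixing the settings.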